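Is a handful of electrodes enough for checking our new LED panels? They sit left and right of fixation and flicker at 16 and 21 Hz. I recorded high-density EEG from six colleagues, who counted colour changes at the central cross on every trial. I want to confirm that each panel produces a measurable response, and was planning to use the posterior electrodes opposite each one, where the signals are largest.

Yes, go ahead. Peak electrodes become risky when you compare attending to a stimulus with ignoring it, because that difference can be ipsilateral despite a contralateral response. That question calls for a cluster permutation test across the scalp. Your colleagues always attended centrally, so you have no attention contrast to locate. Skip the first half second, Fourier transform detrended segments holding whole cycles of both rates, and compute |mean(F)|² from the trials' complex coefficients at your chosen sites. Look for narrow peaks at 16 and 21 Hz above the surrounding bins.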